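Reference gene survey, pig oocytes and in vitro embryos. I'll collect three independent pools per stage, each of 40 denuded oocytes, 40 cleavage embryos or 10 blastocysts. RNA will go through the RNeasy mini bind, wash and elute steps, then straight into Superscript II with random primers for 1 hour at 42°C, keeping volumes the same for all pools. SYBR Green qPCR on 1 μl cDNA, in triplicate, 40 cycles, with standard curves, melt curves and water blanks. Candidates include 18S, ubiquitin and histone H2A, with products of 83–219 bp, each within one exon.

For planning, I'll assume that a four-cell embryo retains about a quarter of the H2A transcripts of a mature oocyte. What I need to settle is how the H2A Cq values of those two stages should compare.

SYBR Green responds to any double-stranded product. Without DNase treatment, genomic H2A could give the same amplicon and melt peak as cDNA, so even with no transcripts a late signal could appear while water blanks stayed clean.

The question is how much DNA is available. An oocyte or four-cell embryo contains roughly 4–20 copies of each locus. Related H2A genes and any zona-bound sperm might raise this to hundreds of targets, and the column removes much of that DNA. Maternal histone transcripts are abundant, at roughly tens of thousands or more per oocyte. Shrinking the difference by even half a cycle would require DNA equal to about 40% of the embryo's H2A cDNA, which is unlikely. A control without reverse transcriptase should amplify many cycles later.

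Changes in poly(A) tails could hide transcripts from oligo(dT), but total RNA extraction and random priming avoid that dependence. Both stages also use 40 specimens and equal volumes, so the per-specimen ratio carries through to the reaction.

The four-cell H2A Cq should therefore be about two cycles higher than the oocyte Cq, or about 2.2 cycles at 90% amplification efficiency.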